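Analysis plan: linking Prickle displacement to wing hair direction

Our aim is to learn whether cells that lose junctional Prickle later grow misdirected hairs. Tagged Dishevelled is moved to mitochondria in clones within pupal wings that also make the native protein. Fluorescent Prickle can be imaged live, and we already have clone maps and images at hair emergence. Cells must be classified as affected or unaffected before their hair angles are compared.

Cells will be classified by cytoplasmic Prickle imaged immediately after induction and then hourly, and tracked until hairs emerge. Clone maps and late images would mislabel them, because release can occur despite native Dishevelled, extend distally beyond the clone, and subside within an hour. We will measure equal, membrane-free circles cell by cell on both sides, calling cells unaffected only where the early profile reaches baseline. Hair angles will then be compared within each wing. Recovery timing may differ between tools, so a pilot will establish ours.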